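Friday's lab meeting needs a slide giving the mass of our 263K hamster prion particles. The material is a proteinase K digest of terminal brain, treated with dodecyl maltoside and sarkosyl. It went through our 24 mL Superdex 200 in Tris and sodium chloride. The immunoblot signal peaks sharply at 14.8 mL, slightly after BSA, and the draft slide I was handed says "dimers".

Before keeping "dimers", I'll compare the digest and peak with monomer and size standards on velocity gradients, with and without detergent. If they sediment well beyond the small standards, that bound goes on the slide.

The 14.8 mL position may just mark where micelles dislodge adsorbed prions. Scattering wouldn't settle it, because micelles can swamp the signal. Terminal resistant material is generally several hundred kilodaltons to megadaltons, unlike some early or freshly amplified preparations, where small oligomers dominate. Not every lab finds this, which is another reason to run the gradients.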